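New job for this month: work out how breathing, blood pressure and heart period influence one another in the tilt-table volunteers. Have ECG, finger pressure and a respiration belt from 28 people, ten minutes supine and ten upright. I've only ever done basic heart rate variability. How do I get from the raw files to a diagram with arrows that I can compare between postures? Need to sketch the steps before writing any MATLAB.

I'll reduce the signals to one value per heartbeat, fit a multivariate autoregressive model per person and posture, and use conditional Granger causality for the arrows.

First I need to detect R peaks, take the systolic pressure within each RR interval, and sample low-pass filtered respiration at each interval's start. I'll pick about 300 stable beats per posture, skipping the first two minutes of tilt and any cuff recalibrations, then interpolate isolated ectopics (under 5%), detrend and standardise.

The MVGC toolbox covers standard fitting. I'll choose the order by AIC, searching about 4 to 14, and check that residuals are white. The catch is that vagal effects can act within one beat, so I need to add zero-lag terms from respiration to both other signals and from pressure to RR. For separate low and high frequency results, extended partial directed coherence would suit better.

Each of the six links gets tested against 500 surrogates with the source circularly shifted. I'll compare strengths between postures using paired Wilcoxon tests with Holm correction, then draw two triangles with arrow width showing median strength.

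Nonlinear coupling can give a linear model false arrows that still beat surrogates. That may not apply here, so I'll cross-check with a nonlinear measure, partial mutual information on mixed embedding (PMIME). PMIME can itself fail on frequency-specific coupling, so if Granger gives consistently more arrows, I'll test both on simulated signals with known links before choosing.

Tilt should strengthen the pressure to RR link and weaken the direct respiration to RR link, which gives me a sanity check. I'll take one volunteer all the way through first, and flag anyone breathing below 0.15 Hz, where respiration overlaps the slow pressure waves.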